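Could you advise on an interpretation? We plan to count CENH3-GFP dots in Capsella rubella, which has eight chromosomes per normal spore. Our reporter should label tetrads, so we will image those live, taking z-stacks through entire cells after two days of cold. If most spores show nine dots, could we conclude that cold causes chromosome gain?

Counting a dot twice across sections is the usual fear, but complete stacks let you follow each one. My concern is that every green object will be assigned to your label. Biological material can emit in the same channel, by amounts that change over time. In silk and tissue-matrix gels, the matrix's own glow drops during crosslinking, possibly through oxidation, and distorts the reading.

Your background could add a count, turning eight into nine, so you couldn't conclude that yet. Arabidopsis meiocytes, tetrads and young microspores can carry one autofluorescent dot until the mid-uninucleate stage. Even there, laboratories disagree, and in Capsella it is only my suspicion.

Image nontransgenic and reporter bud series, chilled and unchilled, at identical settings. Count where controls are blank and centromeres distinct. With WOX2 in Arabidopsis, that means late uninucleate spores, whose single nucleus is labelled and still decondensed, so try that stage first.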